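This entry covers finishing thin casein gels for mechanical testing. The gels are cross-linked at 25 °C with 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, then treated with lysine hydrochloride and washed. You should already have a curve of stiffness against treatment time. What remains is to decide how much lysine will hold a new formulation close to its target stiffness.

1. Compare several doses by their early speed. Plan replicates at 20, 50, 100, 150 and 200 mM lysine hydrochloride under the gels' exact bath conditions. The biggest excess can be the slowest, because every mole adds a mole of chloride and salt appears to retard the reaction. Expect the fastest coloration near 50 mM, but treat that as provisional because the evidence is narrow.

2. Add a control containing 50 mM lysine hydrochloride and 150 mM NaCl. It matches the top dose's chloride, so a shift toward that curve shows that salt contributes. It does not separate chloride from ionic strength generally.

3. Set the stock to pH 7.0 before mixing, and monitor pH throughout, since drift also alters the rate. Free-base lysine neutralized with hydrochloric acid offers no escape, as the acid restores the chloride.

4. Measure baseline-corrected absorbance at 437 nm every five minutes until 30 minutes, and at one and 24 hours. Leave casein out because it scatters light. Never skip the early points, since fast and slow mixtures can end up identical.

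5. Compute apparent conversion, X(t) = A(t)/A∞, taking A∞ from the late absorbance on which several high doses agree. Scaling each curve to its own endpoint would flatter a low dose that reacts incompletely.

6. Select the dose with the greatest X in the time available, budgeting for cross-linking and quenching together. At 50 mM, expect only about three-quarters conversion in half an hour. Allow for some further stiffening, and always wash.

7. Confirm that real gels hold their stiffness after washing, because diffusion can limit quenching, especially in thicker pieces.

8. Assay leftover aldehyde separately whenever timing or toxicity is critical. Colorless adducts escape the absorbance reading, so slow coloration need not mean slow capture. If the results conflict, follow the direct assay.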